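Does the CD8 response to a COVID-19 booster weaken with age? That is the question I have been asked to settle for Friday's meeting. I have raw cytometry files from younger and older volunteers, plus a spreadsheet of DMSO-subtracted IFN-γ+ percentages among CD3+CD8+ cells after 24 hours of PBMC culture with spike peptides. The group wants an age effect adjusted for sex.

I should not fit that spreadsheet yet. Over 24 hours, genuine responders' IFN-γ switches on MAIT, γδ and NK cells, sometimes making them the majority of cytokine-positive cells. MAIT cells are mostly CD8+, and their abundance varies with age and sex. My regression could mistake fewer MAIT cells for poorer vaccine memory.

Imagine two people whose conventional response is 0.3%, with a tenth of their MAIT cells activated. If MAIT cells fill 8% of one CD8 gate and 1% of the other, they read roughly 1.1% and 0.4%. That gap survives DMSO subtraction because it requires the peptide response, and it survives CD69 gating because bystanders express CD69.

I will rebuild the outcome from viable CD3+ singlets, dropping TCRγδ+ and Vα7.2+CD161-high events before selecting CD8. After checking that MAIT frequency holds steady on stimulation, I will recalculate both wells against the conventional CD8 count, subtract, and fit the model. Showing both versions will reveal how much the age effect moves. Without those stains, I need spare cells restimulated for about eight hours.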